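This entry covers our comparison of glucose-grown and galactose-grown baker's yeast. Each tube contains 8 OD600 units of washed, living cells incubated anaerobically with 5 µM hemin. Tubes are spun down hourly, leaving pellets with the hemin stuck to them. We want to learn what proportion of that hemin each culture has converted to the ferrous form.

1. Keep everything oxygen-free, because air reoxidizes heme.
2. Suspend each pellet in 600 µL of **10% pyridine, 0.2 M NaOH, for 1–2 minutes**. The customary 40% exaggerates reduction, probably through lysis, whereas 10–20% reads fairly steadily despite the alkali.
3. Centrifuge hard at once to remove the cells before strengthening the solvent.
4. Combine 500 µL supernatant, 125 µL phosphate-buffered saline and 375 µL of 40% pyridine in 0.2 M NaOH, reaching 20% for measurement.
5. Read sealed at 557 nm, then divide by the reading after dithionite, which represents complete reduction.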